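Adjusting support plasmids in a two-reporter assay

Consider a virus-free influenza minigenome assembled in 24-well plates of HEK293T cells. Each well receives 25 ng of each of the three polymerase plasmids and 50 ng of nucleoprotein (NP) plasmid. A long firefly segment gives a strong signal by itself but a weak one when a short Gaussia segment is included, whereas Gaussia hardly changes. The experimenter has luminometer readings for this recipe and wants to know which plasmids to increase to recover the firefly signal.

Begin by increasing all four support plasmids in proportion. Although the segments appear to compete for polymerase, supplying polymerase alone can reduce expression, with the longer reporter losing most. Recovery is expected when NP rises too, even if NP has no effect when added by itself. One possible reason is that added polymerase leaves NP in short supply, and long templates need more of it. The mechanism has not been established, and the pattern should be checked in each system as follows.

1. Prepare four mixes. For a threefold increase, the amounts of each polymerase plasmid and of NP are 25 and 50 ng (baseline), 25 and 150 ng, 75 and 50 ng, and 75 and 150 ng. Bring each to 375 ng with empty vector.
2. Transfect every mix in replicate with firefly alone, Gaussia alone and both, replacing any omitted reporter with empty vector. Include background wells lacking one polymerase subunit and, ideally, a control expressed independently of the viral polymerase.
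3. Calculate output by dividing each raw signal by the matching baseline signal.
4. Calculate balance within each mix as R = (F together / G together) / (F alone / G alone), where F is firefly and G is Gaussia. A value below one means that competition favours Gaussia.
5. Wherever R increases, examine its four component readings. A drop in F alone can raise R, and firefly near background makes R unreliable. Rescue requires an increase in raw F together.
6. Assess transfection quality from baseline wells, replicate agreement and the independent control. Dim wells given only extra polymerase may be a true result. Gaussia cannot serve as the control because it responds to the treatment.

Take the expected gain in light from replicated pilots, never from the fold change in R. Starting proportions, reporter length, untranslated regions and cell type can all alter the outcome.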